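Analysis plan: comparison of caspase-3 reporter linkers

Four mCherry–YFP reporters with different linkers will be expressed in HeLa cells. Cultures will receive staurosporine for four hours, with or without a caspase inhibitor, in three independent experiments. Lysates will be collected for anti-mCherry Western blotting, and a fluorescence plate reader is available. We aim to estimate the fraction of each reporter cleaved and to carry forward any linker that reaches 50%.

The primary outcome will be f = P/(P + kU), where P is free mCherry signal and U is intact reporter signal. Every membrane will carry equal amounts of fully digested and undigested reporter, giving k = P(digested)/U(undigested). We require this correction because free mCherry can be under-detected enough to make a half-cleaved reporter appear about a tenth cleaved, which would eliminate a successful linker. The effect is not established across antibodies or transfer systems, so no outside value of k will be used.

Three checks will accompany each estimate. We will calculate cleavage independently from an anti-GFP blot of the same lysates. We will measure FRET loss in the plate reader, scaled between undigested and fully digested controls. We will also calculate 1 − U(treated)/U(inhibited) at equal loading, recognizing that this includes nonspecific degradation and is imprecise when cleavage is low.

If calibration fails, decisions will rest on the anti-GFP and FRET results together. Raw mCherry ratios will describe broad trends only and will not be used to rank or reject linkers.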